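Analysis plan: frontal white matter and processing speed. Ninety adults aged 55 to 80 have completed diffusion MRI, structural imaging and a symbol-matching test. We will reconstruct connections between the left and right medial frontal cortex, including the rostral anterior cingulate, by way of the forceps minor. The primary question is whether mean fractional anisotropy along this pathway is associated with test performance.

The usual first choice is anatomically constrained tracking on unmodified orientation distributions, and we will use it. Reweighting by across-participant variability is intended for weak cingulate fibers that cross dominant frontal bundles toward the insula or ventrolateral prefrontal cortex. Our target, the forceps minor, is one of those dominant bundles, so that concern does not apply. We will track with identical settings throughout, retain streamlines passing through the callosal genu, and inspect each reconstruction. We will then regress test scores on mean tract anisotropy, adjusting for age, education and head motion.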